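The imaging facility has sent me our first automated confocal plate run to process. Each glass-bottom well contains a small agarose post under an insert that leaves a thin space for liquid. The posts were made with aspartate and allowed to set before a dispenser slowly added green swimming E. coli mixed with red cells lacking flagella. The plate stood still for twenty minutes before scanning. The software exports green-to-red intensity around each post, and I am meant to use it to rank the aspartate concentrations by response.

A quick ranking by green-to-red ratio could reward whichever well has the fewest red cells beside its post. These posts are plugs with cells loaded afterward, so I expect red density may start near zero and climb to a plateau. As it approaches zero, the ratio soars regardless of attraction.

The likely cause is stagnant liquid that dispensing fails to displace. With t = w²/(2D), an illustrative 50 µm layer takes nearly two hours to cross at a non-swimmer's 0.2 µm²/s. Swimmers, at a few hundred µm²/s, need seconds. Better premixing would not help.

1. I will ask for a plate that includes the responsive strain around buffer posts and a swimming Tar receptor mutant around aspartate posts. Neither should accumulate appreciably, and the mutant also accounts for aspartate consumption.
2. I will have about four posts per condition scanned on opposite sides, each twenty minutes after loading.
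3. I will locate the gel edge in transmitted light, since the red signal may begin farther out.
4. I will subtract background, measure rings at most 10 µm wide, and divide each profile by its distant plateau.
5. I will estimate the gap as the distance at which red reaches half its plateau. Rings with too few cells get no colour ratio, because they report background.
6. I will rank concentrations by the normalized responder profile divided by the normalized swimming controls.

Evidence for the gap comes from one chamber design, and the mechanism is unproven, so I will check our wells with non-swimmers and cell-sized beads around buffer posts. A loading gap should appear at once, exclude both, and admit swimmers. If swimmers stay out too, I will look for a gel skirt or a misplaced edge. If it widens, I will suspect flow.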